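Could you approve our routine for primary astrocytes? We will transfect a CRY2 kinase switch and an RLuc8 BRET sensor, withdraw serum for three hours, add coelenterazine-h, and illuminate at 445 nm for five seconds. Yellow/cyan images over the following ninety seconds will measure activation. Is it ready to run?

Your treatment reaches the reporter as well as the target, and anything that disturbs signal production can pass for a biological change. In malaria screens, doses that harm liver cells can make active drugs look useless, possibly because sick cells stop clearing the damaged parasites being counted.

Here the error would probably be false activation. In HeLa cells, seconds of light near 440 nm dim RLuc8/coelenterazine-h and lift yellow/cyan for up to two minutes. Suspect this in astrocytes until checked.

Substitute a 100 ms pulse of narrow-band 490 nm light, starting near 55 µW/cm², which can still activate CRY2. Verify switching independently of BRET, then pulse sensor-only astrocytes with substrate present. Proceed if their ratio holds steady.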